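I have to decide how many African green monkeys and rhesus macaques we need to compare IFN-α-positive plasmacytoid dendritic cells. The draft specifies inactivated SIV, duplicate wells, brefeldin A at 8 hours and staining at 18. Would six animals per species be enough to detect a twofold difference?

Before counting animals, I notice that we assume a response will wait for us. Brief events look small when observed late. Blood progenitors grown from dog stem cells, for instance, can be gone before a harvest timed for human cells.

Our stain misses cytokine released before the block. More animals might just make a spurious deficiency look convincing.

Sooty mangabeys respond strongly by 2 hours and fade before macaques, so they need a 2-hour block. For green monkeys that is only my suspicion. I'll process pilot blood immediately, measure IFN-α mRNA without brefeldin A at 2, 4, 8 and 18 hours, and compare blocks at 2, 4 and 8. Then I'll estimate animal numbers from the variation at the block time that catches the briefer response, provisionally 2 hours.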